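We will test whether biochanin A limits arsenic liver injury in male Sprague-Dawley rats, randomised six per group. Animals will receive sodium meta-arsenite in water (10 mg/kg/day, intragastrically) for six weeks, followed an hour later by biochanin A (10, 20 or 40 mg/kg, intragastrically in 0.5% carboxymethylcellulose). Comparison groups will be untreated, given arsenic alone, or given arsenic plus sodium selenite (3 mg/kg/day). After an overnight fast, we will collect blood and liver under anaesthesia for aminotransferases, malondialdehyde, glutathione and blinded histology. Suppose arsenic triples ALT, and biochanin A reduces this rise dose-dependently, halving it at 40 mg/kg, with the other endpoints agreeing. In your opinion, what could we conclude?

You could conclude that biochanin A partly protects male rats against arsenic liver injury under this regimen, with greater protection at higher doses. If arsenic raises ALT to three times the untreated value, halving the rise leaves it at about twice normal, so substantial injury remains at 40 mg/kg.

The case is convincing because the animals are randomised, the response is graded, and blinded histology agrees with the blood chemistry. Lower malondialdehyde and better preserved glutathione add evidence of reduced oxidative stress. Six animals per group can reasonably reveal an effect this large, although its size will be imprecise.

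The arsenic-only group apparently receives no carboxymethylcellulose, so I considered whether six weeks of vehicle could account for the benefit. It would have to protect the liver substantially, which is implausible for a routine, essentially unabsorbed suspending agent at 0.5%. Assuming the usual constant gavage volume, all three biochanin A groups also receive the same amount, so it could not generate the dose response. The protection can fairly be attributed to biochanin A.

The finding concerns limiting injury during exposure, since treatment runs alongside arsenic throughout. The oxidative markers are consistent with an antioxidant action, though they would also improve if injury were reduced by another route. Report the dose trend and each group's difference from arsenic alone with confidence intervals, using selenite as the reference treatment.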